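In paraffin sections of mouse intestine, EdU clicked with AZDye 488 azide stays bright after two lithium borohydride treatments (1 mg/mL, 15 min each), while channels that held antibody dyes such as Cy3 and phycoerythrin can be reused. The usual approach in cyclic staining is to treat every channel as empty after bleaching. Here, leftover EdU fluorescence adds to any later green stain and can mimic co-expression in EdU-labeled nuclei. Whether a marker is miscalled depends on its brightness relative to the leftover signal, your imaging settings and your threshold.

**How should I plan the panel?**

By default, put all markers stained after the click in other channels. This costs one channel in each later cycle.

If an antibody needs the green channel, a workable order is to image it first, bleach with 1 mg/mL lithium borohydride for 15 min, confirm that its signal is gone, and then click EdU. The click reaction still works after borohydride, including in embryonic mouse heart sections.

**Is the problem specific to clicked dye?**

No. The DNA stain Vybrant Violet also survives two treatments. CF640R wheat germ agglutinin resists only partly and bleaches with two 15-min treatments.

That clicking makes a dye harder to bleach than it would be on an antibody is unproven. EdU could simply start brighter, or AZDye 488 could bleach poorly on anything, so confirm that bright green antibody stains have bleached too.

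**What about other dyes and samples?**

Persistence is unproven with other azide dyes, tissues, preparations and bleaching chemistries. Allow for carryover there until you have checked.

**How do I know whether I can reuse the channel?**

Image one clicked section, apply your planned bleach, and reimage the same field before restaining, at both the original and the next cycle's settings. Include a bleachable label in another channel, and repeat with fresh borohydride if it does not disappear. If EdU-positive nuclei fall to background at the next cycle's settings, reuse the channel for that dye and preparation. If they remain brighter than their EdU-negative neighbors, reserve the channel, or image and bleach the antibody before clicking.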